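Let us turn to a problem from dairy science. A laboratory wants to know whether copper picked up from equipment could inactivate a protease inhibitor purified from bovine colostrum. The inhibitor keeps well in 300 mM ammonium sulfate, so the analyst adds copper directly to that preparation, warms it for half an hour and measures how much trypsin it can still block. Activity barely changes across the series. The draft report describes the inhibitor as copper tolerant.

What has the analyst actually shown? The inhibitor tolerates copper in that particular buffer. An additive that keeps a protein active may also protect it from the very stress you are testing.

The serpin PAI-1 is the case to remember. In 100 mM ammonium sulfate, something like 150 µM Cu(II) halves its activity in 30 minutes at 37 °C. In 250 mM, you need upwards of 1000 µM. The salt may steady the protein or weaken copper binding at the inactivating site. We therefore store PAI-1 cold in high salt and challenge it in lower salt.

For the colostrum protein, such masking is only a possibility, so test it. Keep the stock cold, and just before exposure bring one portion to 100 mM ammonium sulfate while leaving another at 300 mM. Match protein concentration, pH, temperature and time. Titrate copper into both, and check that copper does not disturb the trypsin assay itself. Divide each activity by its own buffer's incubated copper-free control, then plot against log copper. If the lower-salt curve falls sooner, the buffer was contributing to the tolerance.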